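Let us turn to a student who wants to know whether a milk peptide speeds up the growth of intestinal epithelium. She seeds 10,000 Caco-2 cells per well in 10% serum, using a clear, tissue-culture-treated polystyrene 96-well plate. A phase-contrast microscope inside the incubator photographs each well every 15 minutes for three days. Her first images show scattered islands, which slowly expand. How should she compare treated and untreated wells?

She should outline the islands, divide their area by the area of the field, and compare the coverage curves across independent experiments. She should also inspect some outlines by eye to make sure the software has found the edges.

Some of you will be wondering about those scattered cells. When would they worry us? They would on a gold nanocup sensor, which detects only what lies very close to the metal. Serum alone gives Caco-2 a fairly poor grip on gold, and light seeding leaves little to detect. There you would try coating with polyethyleneimine at 100 µg/mL and plating 20,000 cells. Labs disagree about the benefit, so you would test it beside uncoated wells.

But look at her equipment. She has plastic made for cell attachment, and phase contrast shows a cell whether or not it is pressed against the bottom. Her islands are visible, and the gaps give her room to measure growth. She can keep both her plate and her cell number and carry on.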